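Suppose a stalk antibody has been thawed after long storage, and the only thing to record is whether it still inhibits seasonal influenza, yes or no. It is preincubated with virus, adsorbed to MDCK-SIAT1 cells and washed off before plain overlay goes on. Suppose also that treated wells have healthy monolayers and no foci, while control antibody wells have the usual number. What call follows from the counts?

Score the antibody as active. A multicellular focus requires an initial infection followed by spread, so the count equals initial infections multiplied by the fraction that grow large enough to score. Washout removes free antibody during that growth, which can make a stalk antibody look weaker and matters when estimating an EC50 or interpreting a negative result. Here, however, the count is already zero and the question is only yes or no. Antibody in the overlay could not lower it further. Keep the preincubation procedure and record a yes.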